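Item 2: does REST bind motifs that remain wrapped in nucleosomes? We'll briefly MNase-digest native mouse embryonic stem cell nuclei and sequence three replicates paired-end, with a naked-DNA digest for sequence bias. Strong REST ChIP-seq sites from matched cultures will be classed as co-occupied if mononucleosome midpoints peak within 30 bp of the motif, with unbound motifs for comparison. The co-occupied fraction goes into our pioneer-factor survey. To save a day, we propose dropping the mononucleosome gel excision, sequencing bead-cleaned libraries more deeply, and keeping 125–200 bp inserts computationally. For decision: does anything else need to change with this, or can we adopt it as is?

Paired-end sequencing measures insert length almost to the base, which is finer than a gel cut. If half the bead-cleaned library falls outside 125–200 bp, doubling the depth recovers the loss, and the naked-DNA digest still addresses sequence preference. Dropping the gel costs little.

Neither method, however, identifies what protected a fragment. REST alone covers a few tens of bases and would fall below the window. But it recruits Sin3 and CoREST assemblies whose combined mass is several times that of a histone octamer, and a brief digest of native nuclei leaves flanking DNA incompletely trimmed. A REST complex in the gap between two positioned nucleosomes could therefore yield a fragment of around 150 bp centred on the motif, with no histones on it, although results on such protection differ between labs. Such fragments would be rare across the genome, yet could dominate at strong REST sites, where true nucleosomes may be scarce. Naked DNA and unbound motifs both lack REST, so neither comparison would expose this.

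There is also a problem of proportions. If REST occupies 80% of the copies of a site and a nucleosome covers the other 20%, the site can give both a strong ChIP peak and a central midpoint peak, although no molecule carries both. Matched cultures and deeper sequencing would only reproduce that result more precisely. Both effects risk inflating the very fraction that the survey would treat as evidence of pioneering.

Adopt the bead cleanup and computational size selection, but change the co-occupancy criterion to require REST and histone on the same fragment. Add a sequential REST then H3 immunoprecipitation from lightly crosslinked chromatin digested to mononucleosomes, with IgG as the second-step background. Count sites as co-occupied where motif-centred fragments are reproducibly enriched through both steps. Where they are recovered with REST but not H3, leave them out of the co-occupied count, whatever the midpoint profile shows.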